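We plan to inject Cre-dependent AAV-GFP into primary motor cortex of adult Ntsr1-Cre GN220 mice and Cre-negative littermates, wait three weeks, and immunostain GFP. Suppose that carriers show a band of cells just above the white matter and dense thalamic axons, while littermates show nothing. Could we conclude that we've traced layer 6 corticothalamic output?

Leaky viral expression would be the usual objection, and your blank littermates would answer it.

You are also naming cells by their driver line. That becomes risky when a line is taken outside the territory where it was characterized, since it may be active in other cell types there. In medial prefrontal cortex, for instance, labs disagree about Ntsr1-Cre. Your line can label sparse layer 5a cells that innervate accumbens, while one listed as GN209 labels mainly layer 6, for reasons still unknown. There you would need to verify the line, counterstain layers, and inspect both accumbens and thalamus.

Your injection, though, is in primary motor cortex, where this line's layer 6 corticothalamic pattern is established, and your supposed result matches it. Yes, draw that conclusion.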